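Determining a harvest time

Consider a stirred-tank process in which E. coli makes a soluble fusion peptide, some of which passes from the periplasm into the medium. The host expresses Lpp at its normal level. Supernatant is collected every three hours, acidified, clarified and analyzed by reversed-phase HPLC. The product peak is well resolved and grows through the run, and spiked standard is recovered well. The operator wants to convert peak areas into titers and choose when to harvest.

The usual calculation is appropriate. Acid treatment can miss most of a peptide when strong Lpp depletion makes reactor cultures shed abundant outer membrane vesicles, which probably enclose it. Such cultures need an SDS-based gel measurement before HPLC can be trusted. This host has normal Lpp, so that cause of vesicle shedding is absent. Read each peak area against a purified standard curve, staying within its linear range, and multiply by the dilution introduced during preparation. Plot the resulting titers against time, and harvest as they level off.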